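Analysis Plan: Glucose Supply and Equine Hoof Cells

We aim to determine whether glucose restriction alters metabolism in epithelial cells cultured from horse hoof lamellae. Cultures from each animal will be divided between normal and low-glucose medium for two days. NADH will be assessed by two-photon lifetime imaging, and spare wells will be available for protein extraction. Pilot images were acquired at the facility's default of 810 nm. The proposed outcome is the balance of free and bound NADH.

Decays from these cells arise when the laser excites NADH and keratin together and both emit into one channel from overlapping locations. Keratin decays in about 1.5 ns, so even an excellent biexponential fit can credit it to bound NADH.

Because this contribution increases steeply from roughly 780 nm, the pilot images will be excluded. New data will use a single wavelength within 720–750 nm and detection at 450–470 nm. To select it, we will scan 725–810 nm on NADH, keratin, both combined, hoof cells, and equine fibroblasts, and stay below any upturn toward 1.5 ns seen in hoof cells but not fibroblasts.

Fits will use two exponentials convolved with the instrument response. The primary outcome will be the distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁/a₂ reported only as apparent.

Short excitation leaves some keratin signal, so we will immunoblot both conditions and, where practical, compare keratin 5 silencing with a non-targeting control. Lifetime shifts accompanying keratin changes will be reported as ambiguous, without numerical correction. These checks matter because evidence in equine cells is thin.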